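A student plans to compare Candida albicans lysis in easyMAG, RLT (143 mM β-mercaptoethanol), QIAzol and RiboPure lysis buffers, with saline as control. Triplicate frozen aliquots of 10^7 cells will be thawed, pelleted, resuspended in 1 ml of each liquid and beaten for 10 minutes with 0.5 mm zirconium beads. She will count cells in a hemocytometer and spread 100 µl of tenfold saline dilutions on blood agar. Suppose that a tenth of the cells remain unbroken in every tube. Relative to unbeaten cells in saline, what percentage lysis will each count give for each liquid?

Each tube starts with 10^7 cells and, after beating, holds 10^6 unbroken ones in 1 ml. Losses during thawing and pelleting should largely cancel, provided that the unbeaten saline reference is handled in the same way. Liquid left among the beads reduces the volume recovered but barely changes its cell concentration.

In the hemocytometer, an unbroken cell is counted whether it is alive or dead. The buffers could inflate apparent lysis if they dissolved these cells, but the glucan and chitin wall withstands chaotropes, detergents and phenol over this period. Provided that empty walls and fragments are excluded, there should be about 100 cells per large square, against the equivalent of 1,000 in the reference.

To appear on a plate, the same cell must also survive at least ten minutes in undiluted buffer. The easyMAG and RLT buffers contain concentrated guanidinium salts, and QIAzol contains phenol as well. These pass through the wall, damage membranes and denature proteins, leaving a cell that looks whole but cannot grow. RiboPure buffer is also a denaturing formulation and will probably do the same, although its proprietary composition makes that less certain. Killing just nine in ten unbroken cells would raise apparent lysis from 90% to 99%, and more complete killing is likely. Buffer carried onto the agar might also inhibit growth at the lowest dilution, but this matters little because the cells have already died in the tube.

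The hemocytometer should therefore give about 90% lysis in all five liquids. Plating should give about 90% in saline, or slightly more if beating fatally injures some unbroken cells, and essentially 100% in easyMAG, RLT, QIAzol and probably RiboPure, with few or no colonies. That apparent advantage reflects chemical killing. Breakage should be compared by microscopy, and plating unbeaten cells held for ten minutes in each buffer would show how much killing occurs without beads.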